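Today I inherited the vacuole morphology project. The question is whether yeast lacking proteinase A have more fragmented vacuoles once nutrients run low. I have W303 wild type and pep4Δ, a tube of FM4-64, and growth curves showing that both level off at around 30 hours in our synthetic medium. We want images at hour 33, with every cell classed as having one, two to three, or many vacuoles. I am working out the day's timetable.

At hour 33 these cells will be in early stationary phase, so the half-hour chase I use for growing yeast will leave dye short of the vacuole. Wild type should get about 3 hours. The mutant transports it more slowly still, and its leftover puncta could put cells in my "many" class, creating the very phenotype we are looking for.

I therefore need a rehearsal for each genotype. I will label for 5 minutes at 2 µM, wash, and chase at 30 °C for 3, 4 or 5 hours, always in that culture's cleared supernatant. After scoring rims against DIC and counting cells with peripheral or spotty fluorescence, I will pick the first time that identifies vacuoles consistently.

Each pulse then goes at hour 33 minus its chase, with an extra wild-type tube following the mutant's timetable.

These delays are only loosely characterized, and 5 hours may still fail. In that case I will classify vacuoles by DIC and give the percentage of incompletely labelled cells alongside the result.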